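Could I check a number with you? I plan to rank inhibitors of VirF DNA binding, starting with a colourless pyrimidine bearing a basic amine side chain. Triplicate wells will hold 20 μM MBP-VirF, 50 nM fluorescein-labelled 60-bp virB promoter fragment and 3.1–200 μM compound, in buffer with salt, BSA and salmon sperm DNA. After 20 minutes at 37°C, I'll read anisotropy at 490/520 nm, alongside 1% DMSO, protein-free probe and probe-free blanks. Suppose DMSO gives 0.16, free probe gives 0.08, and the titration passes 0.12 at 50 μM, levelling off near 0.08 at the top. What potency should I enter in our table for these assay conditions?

Your window runs from 0.16 with DMSO to 0.08 for free probe, so half inhibition is at 0.12, which you reach at 50 μM. The curve also bottoms out at the free-probe value, as it should if the protein is fully displaced.

Could the compound be faking that optically? A colourless pyrimidine is unlikely to absorb or emit much at 490/520 nm, and your probe-free blanks cover background. Interference would also have no particular reason to level off at exactly the free-probe anisotropy.

The basic amine makes me wonder whether it binds the DNA instead of VirF. That would affect the mechanism you could claim, but it would still be inhibition of binding at the concentration you measured, and the salmon sperm DNA should soak up some indiscriminate binding anyway.

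Then there's the 20 μM protein, which isn't far below your midpoint. If the compound binds VirF one to one, roughly 10 μM could be tied up at half inhibition, so the free concentration would be somewhat lower. That matters for deriving a Ki, and much stronger inhibitors could bunch together near that limit. But you're asking for potency under these conditions, which is defined by the total compound added, so no correction is needed.

Enter an IC50 of about 50 μM, measured with 20 μM MBP-VirF and 50 nM probe after 20 minutes at 37°C.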